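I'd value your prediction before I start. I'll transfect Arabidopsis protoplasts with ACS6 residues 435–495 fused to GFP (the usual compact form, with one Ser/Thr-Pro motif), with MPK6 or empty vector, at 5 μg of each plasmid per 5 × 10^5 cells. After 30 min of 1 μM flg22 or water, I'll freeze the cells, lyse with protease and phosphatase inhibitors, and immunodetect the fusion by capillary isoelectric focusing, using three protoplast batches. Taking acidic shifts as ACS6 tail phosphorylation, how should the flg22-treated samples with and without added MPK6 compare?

Isoelectric focusing reports the charge of the whole fusion, so phosphate on GFP would resemble phosphate on the tail. To mislead, however, GFP would have to be modified on a sizeable fraction of molecules. Its single proline-directed motif lies in a tightly folded domain, whereas the flexible ACS6 tail offers three established MPK6 sites, Ser480, Ser483 and Ser488. GFP should contribute very little, and without tail phosphorylation the profile should remain essentially unchanged by treatment.

The empty-vector cells also contain their own MPK3 and MPK6, which flg22 activates. They could hide the effect of added kinase if they phosphorylated nearly all the fusion. That is less likely than partial conversion, because the substrate is overexpressed, phosphatases oppose the reaction, and endogenous activity is usually declining by 30 minutes.

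Both flg22-treated samples should therefore show acidic isoforms relative to the water-treated empty-vector control, with added MPK6 moving a larger share of the signal into the more acidic, multiply phosphorylated peaks. Added MPK6 may also produce some shift with water alone. Comparing each peak as a fraction of total fusion signal allows for differences in expression or stability, and reading the shifts as ACS6 tail phosphorylation is reasonable.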